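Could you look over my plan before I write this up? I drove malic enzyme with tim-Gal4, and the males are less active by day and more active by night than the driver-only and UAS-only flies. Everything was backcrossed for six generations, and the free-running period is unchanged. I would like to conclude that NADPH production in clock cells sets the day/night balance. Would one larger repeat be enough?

A larger repeat would leave the main doubt untouched. Only your experimental flies make a Gal4-driven protein, and with this driver even an irrelevant protein can redistribute activity without disturbing period or rhythm strength. That could explain your whole effect.

Spend the run on nine genotypes: tim-Gal4 driving malic enzyme, a catalytic mutant, lacZ or luciferase, plus the five outcrossed parents. Keep background and copy number equal, and use one vector and landing site if possible. Monitor roughly 32 males of each simultaneously, through five days of light-dark and four or more of darkness.

For each regime, calculate every fly's (D − N)/(D + N) from mean day and night activity, and plot both components too. Compare lacZ and luciferase with their parents to size the generic shift. Then use ANOVA and Tukey's test for the decisive question: does your enzyme consistently differ from both unrelated proteins as well as its parents, beyond differences among undriven lines?

If so, claim specificity. Invoke catalysis only if it also differs from the mutant at comparable protein levels.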